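Reading hastily, I would take equal HIV reporter DNA in treated and untreated T cells after a week to mean that a drug doesn't block integration. But untreated cultures lose copies, probably as cells expressing them are outgrown, while drug-silenced copies persist. An endpoint in growing cells partly records which ones multiplied. Now to my own job.

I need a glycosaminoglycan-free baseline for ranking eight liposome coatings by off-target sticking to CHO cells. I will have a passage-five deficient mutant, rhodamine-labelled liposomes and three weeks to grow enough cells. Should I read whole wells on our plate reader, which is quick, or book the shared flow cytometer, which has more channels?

My three weeks give the population time to turn over, just as the T cells' week does, and a well total would conceal it. If heparan sulfate producers accumulate, my baseline rises for coatings that bind it, and I would blame their sticking on something else.

Producers can take over even an early stock of this kind within weeks. The evidence is thin and the cause unknown, and since they may be there on arrival, simply working sooner won't protect me.

I'll book the cytometer and stain mutant and parent with 10E4 at each session, with a viability dye and a secondary-only tube. If the mutant shows a positive subpopulation, I'll subclone at 0.5–1 cell per well and rank the coatings only on a clone that stains uniformly negative.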